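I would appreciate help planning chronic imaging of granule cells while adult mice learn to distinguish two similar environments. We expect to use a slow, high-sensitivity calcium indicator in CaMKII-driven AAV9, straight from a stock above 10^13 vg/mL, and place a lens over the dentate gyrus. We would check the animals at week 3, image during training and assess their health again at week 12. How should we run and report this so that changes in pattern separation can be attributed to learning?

The usual approach is to inject plenty of a sensitive indicator and trust mice that look healthy at the beginning and end, but that can conceal weeks of seizures. At your dose, GCaMP6s or jGCaMP8s causes generalized seizures, often dozens per mouse, and some deaths. Without an implant, GCaMP6s seizures cluster at weeks 6–8 and then mostly subside, between your two checks. With an implanted fiber they can begin at weeks 2–4.

1. Change the injection, which matters most. Choose GCaMP6f or, if you need the slow sensor, inject 200 nL of AAV9-CaMKII-GCaMP6s diluted 1:50 to about 2 × 10^11 vg/mL. Either nearly eliminates seizures in adults without optical implants. Changing only the promoter is unreliable.
2. Confirm that individual cells give usable signals through your lens.
3. In the first implanted mice, collect video, EEG and EMG for 24–48 hours every week from week 2 through at least week 10.
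4. Compute 19–23 Hz EEG power over 5-second windows in 2-second steps. Flag excursions beyond 2–3 standard deviations and verify them by eye.
5. Search the population fluorescence for a gradual build-up followed by a rapid rise, a prolonged plateau and a fall. Short sessions can miss these events.
6. Analyze affected mice separately, and image untrained controls at the same times after injection.

Your report can say, "We avoided high-dose GCaMP6s, which causes seizures and increases granule-cell excitability, their probable source." Should the recordings be clear, you can add, "No seizures were detected during weekly monitoring." It would go too far to write that the substitution guarantees seizure-free mice under a lens, or to name calcium buffering or L-type channel interference as the established cause.

Begin with a monitored GCaMP6f cohort, and credit learning only with changes in unaffected mice that exceed those in the untrained controls.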